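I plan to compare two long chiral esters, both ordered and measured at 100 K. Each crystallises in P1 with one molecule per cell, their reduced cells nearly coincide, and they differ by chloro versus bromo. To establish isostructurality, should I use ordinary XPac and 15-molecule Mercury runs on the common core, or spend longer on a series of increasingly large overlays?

Thermal expansion won't confuse things, as the temperatures are equal. Judging a whole packing from a matched portion can, provided that the remainder is free to differ. XPac may match alternate molecules only, and with long molecules Mercury's 15 may cover a double layer that stacks in two ways. That is why one normally requires an all-inclusive construct and a full overlay of 20 to 30.

Your crystals lack that freedom. With one molecule per primitive cell, every molecule is a translated copy of every other, so there is no second set to differ. The matching cells already fix the stacking. All that remains is whether the molecule has the same conformation and orientation in each cell, which the ordinary comparison tests.

Take the first option. Run XPac at default tolerances and Mercury with 15 molecules at 20% and 20°, allowing molecular differences. If both match fully, report isostructurality, giving the cells, dissimilarity index, count and RMSD.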